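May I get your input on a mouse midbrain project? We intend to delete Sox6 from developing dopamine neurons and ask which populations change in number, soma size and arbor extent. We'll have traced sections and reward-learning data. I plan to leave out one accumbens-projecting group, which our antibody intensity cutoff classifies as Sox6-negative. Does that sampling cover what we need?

Your exclusion rests on a staining cutoff, which cannot show that cells will be unaffected. In retina, developmental Brn3b deletion shrinks even nominally negative M1 cells, although the outcome for Sox6 remains open.

Include that group. Compare counts and position-matched morphology across genotypes, and grade how well the mice learn.

Hybridize traced control and deletion-confirmed sections together for Sox6 mRNA. If most control cells exceed knockout background, reclassify them as low-expressing and target deletion to them. If only some do, regard them as possibly mixed. If none do, report Sox6 as undetected and follow up any phenotype through indirect effects or earlier expression.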